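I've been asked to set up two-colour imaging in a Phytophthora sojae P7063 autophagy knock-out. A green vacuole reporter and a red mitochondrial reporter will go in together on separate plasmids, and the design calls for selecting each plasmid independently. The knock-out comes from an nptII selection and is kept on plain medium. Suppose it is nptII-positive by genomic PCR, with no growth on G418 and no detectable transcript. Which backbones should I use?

My first thought is two plasmids, two different markers. Is there any reason to depart from that?

Reaching for a new marker can be unnecessary when the only objection to nptII is an old PCR band. A P7063 knock-out that has lost both its resistance and its detectable transcript can go through G418 selection again with a fresh copy. On the supposed readings, then, nptII is a candidate for one of my backbones.

But I have to select each plasmid independently. If both carried nptII, a colony with only green, only red or both would survive alike, and the plate couldn't tell me which I had. That would be just as true in a recipient that had never seen nptII. The ordinary two-marker design is right.

I won't pick hygromycin B, which looks unsuitable because P. sojae can grow on it. I'll put green on nptII and red on a second marker that works in our strain, run no-plasmid controls for the drugs, select with both, and check purified colonies for both colours.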